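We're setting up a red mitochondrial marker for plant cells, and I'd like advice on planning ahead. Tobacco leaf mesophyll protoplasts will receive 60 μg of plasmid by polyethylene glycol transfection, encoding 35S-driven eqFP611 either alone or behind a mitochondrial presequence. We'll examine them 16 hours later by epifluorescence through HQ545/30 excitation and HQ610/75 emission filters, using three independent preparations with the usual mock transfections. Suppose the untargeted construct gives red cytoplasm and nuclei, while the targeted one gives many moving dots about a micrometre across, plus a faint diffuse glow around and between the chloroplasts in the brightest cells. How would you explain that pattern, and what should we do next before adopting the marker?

The detail that catches my eye is the faint glow near the chloroplasts, since mesophyll cells are full of red-fluorescing chlorophyll. Your emission filter, however, passes roughly 573 to 648 nm, while chlorophyll emits mainly around 680 nm and beyond. Any leakage would also lie on the chloroplasts themselves and appear in the mocks. A glow between them, confined to the brightest cells, points to eqFP611.

Much of it is probably out-of-focus light. A protoplast is tens of micrometres thick, so a widefield image includes haze from labelled organelles above and below the focal plane, and that haze increases with brightness. With 35S and 60 μg of plasmid, the strongest expressers may also hold a little unimported protein in the cytosol. Neither would undermine the marker while the dots stand out clearly and moderately expressing cells are clean.

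The overall pattern is what successful targeting should give. Untargeted eqFP611 spreads through the cytoplasm and nucleus, and adding the presequence concentrates it in bodies with the size, abundance and movement of plant mitochondria. It also tells you that the protein folds and matures well enough to be seen by 16 hours.

Before adopting it, confirm the identity of the dots by co-expressing an established mitochondrial GFP marker, because peroxisomes and Golgi stacks are also small and mobile. Include each construct alone to check crosstalk, and capture the channels in quick succession so that movement doesn't separate matching spots. I would expect red and green to label the same bodies. If they do, and mitochondrial shape and movement resemble those with GFP alone, go ahead and use it, choosing moderately bright cells for routine imaging.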